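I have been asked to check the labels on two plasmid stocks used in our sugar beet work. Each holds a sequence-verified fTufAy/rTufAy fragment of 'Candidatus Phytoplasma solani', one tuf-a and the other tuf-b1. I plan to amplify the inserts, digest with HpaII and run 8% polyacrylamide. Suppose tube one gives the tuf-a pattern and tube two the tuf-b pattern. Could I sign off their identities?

I would be naming things from one test, which is unsafe if some candidates fail to respond or share a result. With field beets that happens: the standard PCR can miss nearly half of known infections, for no established reason, and HpaII leaves tuf-d mistaken for tuf-b.

But mistaken identity needs a third candidate, and sequencing has already limited mine to tuf-a and tuf-b1. That is exactly the distinction HpaII makes. Both templates are cloned products of these primers, and in the outcome I'm considering, both amplify.

I could therefore sign them off. I'll amplify with fTufAy/rTufAy, digest with HpaII at 37°C, and label each tube according to its pattern.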